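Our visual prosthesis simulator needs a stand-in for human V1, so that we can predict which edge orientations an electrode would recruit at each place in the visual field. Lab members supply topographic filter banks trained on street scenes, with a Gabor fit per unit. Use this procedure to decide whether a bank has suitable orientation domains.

1. Position every filter at its receptive-field center and color it by angle, without blurring. An electrode assumes smooth retinotopy, and a locally ordered bank can have pinwheels on its grid yet be salt-and-pepper across the scene.
2. Measure bunching there. For each 36° orientation band, tile the field with B equal cells, about as many as filters, and total p log(pB) over the nonzero cell fractions p.
3. Repeat with 10,000 uniform scatters and with reassigned angles, to rule out luck and crowded centers. Withhold approval unless the real totals are exceptionally high against both.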